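A red cell infected with malaria parasites can gather uninfected cells around it in a rosette. Search for the responsible protein by insisting that non-rosetting parasites never transcribe its gene, and you can reject the right one, because they sometimes transcribe it weakly.

Or take single mammary cells growing in gel. Count a progenitor only when you can see its organoid, and you miss those with small clones, which reveal themselves when you replate the seemingly empty wells. Each definition leaves out a class of real positives, and makes the contrast between groups look cleaner than it is.

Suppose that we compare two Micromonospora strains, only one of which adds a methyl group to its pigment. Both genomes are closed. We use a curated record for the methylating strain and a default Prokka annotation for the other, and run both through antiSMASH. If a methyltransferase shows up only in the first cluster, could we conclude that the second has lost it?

Our gene count also rests on a definition, and whatever falls outside it will look nonexistent. For Prokka, an acceptable coding sequence doesn't overlap a predicted RNA, not even a shaky tRNA on the opposite strand. That overlap would disqualify our enzyme as faint transcription disqualifies the rosetting protein, leaving a gap as deceptive as the empty well. We could announce a gene loss that never occurred.

This happens in Streptomyces. In Micromonospora it is a suspicion, so test it. Give antiSMASH both assemblies without annotations, letting Prodigal call the genes, and search the second with tblastn. An intact homologue between the expected neighbours would overturn the claim. Call the gene absent only if the DNA itself shows no counterpart.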